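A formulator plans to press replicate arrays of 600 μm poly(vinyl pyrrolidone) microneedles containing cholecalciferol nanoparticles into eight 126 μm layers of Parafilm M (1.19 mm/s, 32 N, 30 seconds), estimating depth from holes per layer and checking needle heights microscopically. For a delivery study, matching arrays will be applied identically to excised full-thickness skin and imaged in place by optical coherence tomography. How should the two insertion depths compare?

The two depths should agree reasonably closely, probably to within about one film layer. As a rough estimate, well-formed 600 μm needles should pierce two to four layers and reach around 300 to 450 μm in skin, leaving part of each shaft above the surface.

Parafilm does deform differently from skin, which is hydrated, fibrous and more elastic. For that to spoil the comparison, the needles would have to be near their threshold for puncture or failure, so that they entered one material but stalled or buckled on the other. That is unlikely here. Dry poly(vinyl pyrrolidone) is stiff, and 32 N is a firm push that ordinarily drives a sharp array into either material. Both surfaces indent before puncture and resist the widening shafts, so both give incomplete insertion. Needle geometry, speed, force and hold time are identical, and the stack is about 1 mm thick, so the needles cannot reach its support.

The remaining material difference is likely to be comparable to, or smaller than, the resolution of hole counting. Holes in the third layer but none in the fourth, for example, indicate a depth of about 378 to 504 μm, whereas optical coherence tomography gives a continuous measurement. Checking needle heights will reveal any appreciable compression.

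The film is therefore a sound practical guide to insertion depth, and imaging in skin should refine that figure without substantially changing it.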